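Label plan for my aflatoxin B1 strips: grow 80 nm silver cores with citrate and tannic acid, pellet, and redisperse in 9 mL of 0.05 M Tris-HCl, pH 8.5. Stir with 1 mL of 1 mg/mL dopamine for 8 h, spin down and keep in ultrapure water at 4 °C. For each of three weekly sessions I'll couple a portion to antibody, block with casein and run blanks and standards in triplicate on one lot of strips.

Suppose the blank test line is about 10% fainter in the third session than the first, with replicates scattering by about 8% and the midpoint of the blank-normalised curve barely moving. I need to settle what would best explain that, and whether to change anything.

The first comparison is between the drop and the noise. With 8% scatter, a triplicate mean has a standard error of about 4.6%, and the difference between two such means has one of about 6.5%. A 10% drop is only around 1.5 standard errors, which is unremarkable. Each session also uses a fresh conjugation, so small differences in particle recovery and antibody loading add variation that the triplicates do not capture.

Could the silver be oxidising or aggregating during storage? Polydopamine is not a perfect seal, so a little ageing is possible. However, 80 nm cores dissolve slowly, and these are coated and kept cold in water with essentially no salt, with only two weeks between the first and third sessions. To matter, deterioration would have to weaken the line enough to spoil precision or alter the conjugate enough to move the competition curve. The line retains about 90% of its intensity and the midpoint has barely moved.

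A steady midpoint does not prove that the particles are unchanged, since normalising to the blank cancels a uniform loss of brightness. For the same reason, a small loss of that kind would not affect concentrations read against that session's own standards. Using a single strip lot also removes lot changes as an explanation.

The best explanation is ordinary strip-to-strip and coupling-to-coupling variation, with no convincing sign that the label is deteriorating. I will change nothing, keeping the stock in ultrapure water at 4 °C, coupling a portion for each session and running triplicate blanks and standards as planned.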